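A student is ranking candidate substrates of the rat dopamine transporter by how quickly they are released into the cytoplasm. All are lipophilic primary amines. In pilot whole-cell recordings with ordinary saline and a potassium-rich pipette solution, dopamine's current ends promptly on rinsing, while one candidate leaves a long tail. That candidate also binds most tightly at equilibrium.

Question 1. Which bath should she use for the ranking, and why?

She should start at pH 5.5, dopamine included. Neutral amine diffuses into cells, inhibits internally and later seeps out to restart transport. Its fraction, 1/(1 + 10^(pKa − pH)), is about 80-fold lower than at pH 7.4.

Question 2. Suppose the tail survives acidification. Does that establish slow release?

No, because residual amine can still escape and rebind. Tight equilibrium binding does not settle the matter either. She should apply each substrate, including dopamine, at five to ten times Km, jump within 100 ms into saturating blocker at pH 5.5, and fit single exponentials. With returning transporters captured, the candidate may become indistinguishable from dopamine. Only a tail that remains supports slow release or a slow conformational step.

Question 3. What must she verify first?

The approach comes from the serotonin transporter and has had mixed results elsewhere. She should compare dopamine's concentration-response curves at both pH values and confirm that extra blocker makes decay no faster.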